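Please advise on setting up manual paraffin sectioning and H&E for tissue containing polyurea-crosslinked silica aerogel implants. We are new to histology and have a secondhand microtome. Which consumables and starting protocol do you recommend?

Start with routine paraffin processing and egg albumin-coated glass slides, because this aerogel readily washes off charged, silane and poly-L-lysine slides during staining. Buy plain slides, Mayer's egg albumin, disposable hard-tissue blades that fit your holder, 10% neutral buffered formalin, ethanol, xylene, paraffin, cassettes, molds, Mayer's hematoxylin, alcoholic eosin, coverslips and resin mountant. Have the microtome's clamps and wheel lock checked, and handle formalin and xylene in a fume hood.

- Fix 3 to 4 mm slices for 24 to 48 hours.
- Process through 70%, 95% and three 100% ethanols, two xylenes and three waxes at 60 °C, about an hour each.
- Chill blocks and cut slowly at 5 µm, starting near 5° clearance. Cut spares.
- Float briefly on clean water at 40 °C, collect on slides thinly smeared with albumin, dry overnight at 37 °C, and bake for an hour at 60 °C.
- Dewax in xylene twice for 5 minutes, rehydrate, stain in hematoxylin for 5 minutes, blue in tap water, and give eosin 1 minute. Dehydrate, clear and mount, agitating gently throughout.

Practice on plain tissue first, then on spare aerogel, to separate technique problems from material problems. Retention isn't guaranteed, so inspect trial slides before dewaxing and after coverslipping, and never read a gap alone as resorption. If the implant crumbles, try a fresh edge and 7 to 10 µm. If it still washes off, try chrome alum gelatin slides. Should neither work, use tape transfer or send samples out for resin sectioning.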